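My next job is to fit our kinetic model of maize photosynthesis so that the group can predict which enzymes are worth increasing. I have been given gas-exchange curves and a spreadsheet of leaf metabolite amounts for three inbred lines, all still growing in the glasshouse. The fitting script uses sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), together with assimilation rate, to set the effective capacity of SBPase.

These amounts come from extracting whole leaf tissue and comparing LC-MS/MS peaks with standards. Everything with the right retention, mass and fragments gets counted, whether or not SBPase ever meets it. In maize, most apparent SBP can stay unlabelled in ¹³CO₂, either as an inactive pool or as a different compound, making SBP:S7P something like sixfold too high. My model would explain that surplus with a sluggish SBPase and then recommend increasing it. The inputs therefore need checking before I fit anything.

1. I will supply each inbred with humidified air containing ambient-concentration ¹³CO₂ at its growth light and temperature. I will freeze-clamp a series from ten seconds to sixty minutes, avoiding shade, and collect unlabelled controls.
2. I will quantify every isotopologue of SBP, S7P and their neighbours and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, with mᵢ the fraction bearing i labelled carbons and n the carbon number.
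3. I will compare plateaus, expecting most intermediates to reach about three-quarters enrichment or more. If all are low, I will troubleshoot the gas supply and photosynthesis. If SBP matches the others, its total can go in.
4. If SBP alone falls short, I will estimate active fractions as f ≈ 1 − m₀ and compare them with E divided by the enrichment of well-labelled intermediates.
5. I will give the model SBP × f_SBP and S7P × f_S7P, recording both the original and adjusted ratios. Each line needs its own fractions, since nobody can promise that they transfer.
6. I will refit without the SBP measurement and see which recommendations persist.

The adjustment is an inference that treats active material as completely replaced and the remainder as untouched. Any prediction that SBPase controls flux will still need assimilation measurements in plants with altered SBPase activity.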